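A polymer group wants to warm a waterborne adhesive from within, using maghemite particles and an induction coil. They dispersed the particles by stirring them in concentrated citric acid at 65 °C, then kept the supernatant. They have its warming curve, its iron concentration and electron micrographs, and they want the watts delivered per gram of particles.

Start from where the iron goes. Warm acid etches the cores, so

total iron concentration = 0.70c + d,

where c is the magnetic oxide concentration, 0.70 is the oxide's iron mass fraction, and d is iron in complexes and ultrasmall fragments.

Only the cores heat appreciably. A volume V therefore delivers P = SLP × cV, where SLP is the specific loss power. Dividing P by an oxide mass inferred from total iron returns F × SLP, with F = 0.70c/(0.70c + d). After this treatment, F is often about one half.

We need a signal that isolates c. In a frozen aliquot of volume v, the cores saturate at high field while the etched iron responds linearly. With water and holder subtracted,

m(H) = σcv + kH.

Here σ is the bare cores' specific magnetization, about 50 A·m²/kg at 7–8 nm. Measure the final fluid at 250 K up to 5 T and extrapolate the linear region to zero field. The intercept m₀ equals σcv, so

c = m₀/(σv) and SLP = P/(cV).

Express cV in grams, propagate the uncertainty in σ, and use the iron assay to calculate F as a cross-check.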